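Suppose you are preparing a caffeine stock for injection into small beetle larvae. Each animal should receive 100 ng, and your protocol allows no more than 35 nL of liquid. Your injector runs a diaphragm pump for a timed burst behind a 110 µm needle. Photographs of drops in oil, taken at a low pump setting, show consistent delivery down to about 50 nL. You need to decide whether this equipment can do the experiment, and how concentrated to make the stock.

The usual response is to accept 50 nL as the needle's limit, or to turn the pressure lower still. But that limit depends on the drive. The pump has to spin up and overcome the meniscus, and a weak drive probably does so erratically, leaving only long, generous pulses reliable.

So before you weigh anything, select maximum pressure and 10 ms. Shorten the pulse a millisecond or two at a time, sizing replicate drops with V = πd³/6. When shots fail or scatter jumps, back up one step. You can hope for about half your previous minimum.

Now calculate concentration as dose divided by volume. If you measure 25 nL, you need 4 ng per nanoliter, or 4 mg/mL. With scatter around 15%, most shots will fit under your ceiling, and the experiment becomes feasible.

That halving is only a thinly tested guide, so confirm it with fresh drops of the actual stock. And because larvae exert backpressure, check pressure and duration again in tissue before trusting the dose.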